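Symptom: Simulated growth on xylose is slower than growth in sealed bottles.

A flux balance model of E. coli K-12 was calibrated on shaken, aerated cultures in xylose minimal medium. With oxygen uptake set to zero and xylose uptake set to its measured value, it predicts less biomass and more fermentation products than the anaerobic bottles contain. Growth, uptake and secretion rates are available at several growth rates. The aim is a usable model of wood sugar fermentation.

Likely cause: The model still carries its aerobic ATP maintenance, J = NGAM + GAM × μ. Here μ is growth rate, and NGAM and GAM are the non-growth-associated and growth-associated costs. Fitted J is a residual, so it absorbs any ATP wrongly credited to respiration. Closing oxygen makes fermentation pay for that error.

On glucose, J is about 70 mmol/gDW/h in fast aerobic growth, but about 20 anaerobically, with little dependence on μ. Those figures show how large the mismatch can be. Xylose needs its own fit.

Remedy:

1. Select anaerobic measurements that span several growth rates under one kind of growth limitation. Set aside the acetate, ethanol and formate rates.
2. Close oxygen uptake. For each culture, fix growth and succinate secretion at the observed values, and enter measured biomass composition if you have it.
3. Temporarily remove the old GAM so that the maintenance reaction carries all of J. Adjust that flux until minimum xylose uptake equals measured uptake.
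4. Fit a line to J against μ, leaving both slope and intercept free. Accept a slope near zero. Simply scaling down the aerobic line would preserve a shape that may be wrong.
5. Enter the intercept as the maintenance reaction's lower bound and the slope as GAM in the biomass reaction. Change ATP, water, ADP, phosphate and protons together, and retain the ATP consumed as a building block.

Confirming the fix: Evidence from different laboratories is mixed, so test this diagnosis against the three product rates you set aside. Also compare fermentative ATP production with precursor synthesis costs on xylose plus four ATP per polymerized amino acid. They should roughly agree, and a large surplus suggests that maintenance is still inflated. Fit again if you change the organism, sugar or growth limitation, or add an electron acceptor such as nitrate.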